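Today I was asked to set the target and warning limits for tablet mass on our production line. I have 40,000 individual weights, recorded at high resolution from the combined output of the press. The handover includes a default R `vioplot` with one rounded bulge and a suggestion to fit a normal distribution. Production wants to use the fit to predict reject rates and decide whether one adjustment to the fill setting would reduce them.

Both the prediction and the adjustment assume that these weights have one centre. If the press delivers a lighter and a heavier stream, a single normal curve will misstate the tails, and moving the average will leave the gap between streams untouched. I need to settle the shape first.

The handover figure cannot do that. Default `vioplot` can blur equal groups some 2.5 within-group standard deviations (SD) apart into one bulge, even with tens of thousands of points. Calculating a textbook bandwidth would not reassure me, because the package may smooth differently.

I will check that the export has not been heavily rounded and run `diptest::dip.test(mass)`. If p is small, I have evidence against one mode and will put the single fit on hold. Alongside it I want `DataVisualizations::MDplot` and a finely divided histogram, to see where any peaks lie.

Then I will overlay a Gaussian using the median and an SD of IQR/1.349. A squashed top or shoulders would make me suspect a mixture even if the test misses it, though they would not prove one. I will compare what I see with the quantiles, the range and D'Agostino's skewness test, without chasing little ripples.

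How much could I miss? I will simulate 40,000 weights from one group, then from two groups at several gaps between 2 and 3 SD, using the same plots and about 100 tests per case. Unequal streams would probably be harder to find.

If two peaks emerge, I will request weights by press outlet or station before recommending limits. Otherwise I will record "no evidence of multimodality", the functions used and the detectable gap. Equal Gaussian streams under 2 SD apart would still give one peak, so I will also compare predicted reject rates with the actual fractions outside specification.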